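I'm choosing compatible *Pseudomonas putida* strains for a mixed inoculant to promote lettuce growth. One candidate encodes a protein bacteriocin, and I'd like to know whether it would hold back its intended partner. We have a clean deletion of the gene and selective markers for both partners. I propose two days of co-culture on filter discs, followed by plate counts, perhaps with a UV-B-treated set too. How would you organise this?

You could pass these strains as compatible when your assay has simply failed to reveal their competition. That risk is known for *P. syringae* DC3000 and pv. lachrymans-8. Syringacin M suppresses the target after drying and regrowth, yet undried discs show no effect, and UV-B or mitomycin C can miss it too. This isn't established for *P. putida*, so run a drying treatment beside your planned ones.

1. Mix the partner 1:1 with the producer and, separately, with the deletion mutant, at OD600 0.01. Use both mixtures in every treatment.
2. Place 5 µL on 6 mm discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂. Calcium helps purified syringacin M, though its value on discs is uncertain. Grow for 16 hours at 28°C.
3. Take one set off the agar and hold it for 4 hours at room temperature in a sealed box over saturated MgCl₂, which gives about 32.5% relative humidity. DC3000 drops roughly a hundredfold, so allow for heavy losses. Leave your untreated and UV-B sets undried.
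4. Transfer all discs to fresh overlaid plates until 48 hours after spotting.
5. Count both strains selectively, and confirm that producer and mutant recover similarly. Within each treatment, divide the partner's count with the producer by its count with the mutant. This accounts for deaths from drying itself. Look for reduced growth, as elimination is unlikely.

Keep the partners together throughout. Release from dying cells is the likeliest explanation in DC3000, but concentration of the protein or a more vulnerable target might matter more. Joint treatment accommodates all three without distinguishing them.

If nothing gives suppression, test the partner's sensitivity and look for the protein in cells and cell-free washes. If an undried treatment reveals it, use that treatment. If it emerges only after drying, adopt drying and regrowth for judging this pair.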